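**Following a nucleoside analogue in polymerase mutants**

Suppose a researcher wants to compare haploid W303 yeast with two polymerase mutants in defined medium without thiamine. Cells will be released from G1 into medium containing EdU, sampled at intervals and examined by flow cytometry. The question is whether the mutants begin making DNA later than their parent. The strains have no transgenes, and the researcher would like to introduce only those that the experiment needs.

Most people would begin by adding the human transporter hENT1 and herpes simplex thymidine kinase, and here they would be right. The transporter is a dispensable gene when the aim is to sensitise W303 to araA and araC on this medium, since human adenosine kinase and deoxycytidine kinase accomplish that alone. EdU, however, is a thymidine analogue used to label DNA. Yeast has no thymidine kinase of its own, and hENT1 provides the efficient uptake that timed labelling calls for.

First, integrate a cassette expressing hENT1 and thymidine kinase at the same locus in all three strains. Use MATa cells so that they respond to mating pheromone, and confirm single-copy integration, because differences in gene dosage can alter labelling.

Second, grow the cultures to early logarithmic phase and arrest them with alpha factor. Continue until nearly all cells are unbudded and show mating projections, which usually takes two to three hours.

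Third, wash out the pheromone and resuspend the cells in warm medium with 25 μM EdU. Release a portion of each culture without EdU to define background fluorescence. Collect samples immediately and every ten minutes for ninety minutes, fixing each in 70% ethanol. Count budded cells at each time as well.

Fourth, rehydrate the samples and treat them with RNase A and then proteinase K. Attach a fluorescent azide by the copper-catalysed click reaction, wash thoroughly, and counterstain total DNA with a spectrally distinct dye. Sonicate briefly to separate clumps.

Fifth, run all samples with the same cytometer settings, gate on single cells, and set the positive threshold from the unlabelled controls. Repeat the experiment with independent cultures.

Finally, plot the EdU-positive and budded fractions against time. If labelling and budding are equally delayed in a mutant, attribute the lag to slower exit from G1. If it buds on schedule but consistently labels late, conclude that detectable DNA synthesis is delayed.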